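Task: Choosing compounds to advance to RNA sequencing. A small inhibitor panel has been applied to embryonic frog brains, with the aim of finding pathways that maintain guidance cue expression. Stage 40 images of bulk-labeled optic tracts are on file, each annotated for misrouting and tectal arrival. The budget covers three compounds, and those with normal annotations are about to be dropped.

Action: Rescore before shortlisting. Cue loss can leave many axons parked at the mid-diencephalic turn while others reach the tectum without straying, so these annotations may discard the very compounds you want.

With treatments concealed, calculate (maximum tract width past the turn) / (width at the turn) for all well-labeled brains, including the "normal" ones. Controls should sit around 1. Consider compounds that fall clearly below their sibling controls, once you have verified thinning past the turn and endings at it. Treat the value as a sign of stalling, since it cannot count axons.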